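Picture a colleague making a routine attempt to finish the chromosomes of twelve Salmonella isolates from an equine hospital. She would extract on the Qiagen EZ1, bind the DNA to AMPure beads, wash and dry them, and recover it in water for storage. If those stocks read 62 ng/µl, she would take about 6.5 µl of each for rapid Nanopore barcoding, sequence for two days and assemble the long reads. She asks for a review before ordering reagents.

A hasty review would see an EZ1 extraction and a 6.5 µl input and wrongly tell her to cut the volume. That would leave out more than two thirds of her DNA for no benefit.

The concern belongs to untreated EZ1 eluate, which inhibits rapid library preparation when more than 2 µl is added. The support for this is bench experience rather than a documented comparison. With such eluate, the default is 2 µl plus 5.5 µl of water, accepting less than 400 ng.

Her stocks, however, will have been bound to beads, washed and recovered in water. The inhibitor could be azide from the elution buffer, or salt or ethanol carried through the extraction, and bead cleanup addresses all of these. What she will pipette is clean DNA in water, for which the ordinary calculation by mass is correct.

Her procedure should run as she intends:

1. Measure each water stock by Qubit, since that is the material entering the reaction.
2. Divide 400 ng by the reading. At 62 ng/µl, this gives about 6.5 µl.
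3. Add water to reach 7.5 µl, which here takes about 1 µl.
4. Give each isolate its own rapid barcode, then pool the samples and finish the library according to the kit instructions.
5. Sequence the twelve barcodes together for 48 hours.
6. Separate the reads by barcode and assemble each isolate with Flye.
7. Try Canu on any isolate whose chromosome remains open.

The plan is approved as written. She should order the reagents and load 400 ng per isolate, using 6.5 µl of stock and 1 µl of water.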